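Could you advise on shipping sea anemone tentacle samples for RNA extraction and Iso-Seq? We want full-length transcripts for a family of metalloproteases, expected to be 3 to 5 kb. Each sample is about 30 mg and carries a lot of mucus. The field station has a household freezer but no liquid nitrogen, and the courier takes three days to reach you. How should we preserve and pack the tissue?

Use RNAlater, which should preserve 3 to 5 kb transcripts through a three-day journey. Blot away seawater and as much mucus as possible, since it slows penetration, then cut the tentacles into pieces under 5 mm. Immediately submerge each 30 mg sample in 1 to 1.5 ml in an RNase-free screw-cap tube. If the liquid turns slimy, replace it after an hour.

Refrigerate overnight so it soaks in, then move the tubes to the household freezer. Any crystals that form are harmless. Collect two or three spare tubes per animal, as mucus can spoil a first extraction.

Seal the tubes in a bag with absorbent material and pack them in a thick polystyrene box with 2 to 3 kg of frozen gel packs. Thawing is fine, as preserved tissue generally tolerates about a week at 25 °C. Ship on a Monday with any permits, and include collection times.

If RNAlater is unavailable, DNA/RNA Shield is a good alternative, ideally with the tissue homogenised in it. Avoid freezing untreated tissue in that freezer, because long transcripts degrade readily on thawing.

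If time allows, send two trial samples first. For extraction, I'd use TRIzol with a high-salt precipitation to reduce polysaccharides, followed by a column cleanup, aiming for at least 300 ng with a RIN of 7 or preferably higher.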